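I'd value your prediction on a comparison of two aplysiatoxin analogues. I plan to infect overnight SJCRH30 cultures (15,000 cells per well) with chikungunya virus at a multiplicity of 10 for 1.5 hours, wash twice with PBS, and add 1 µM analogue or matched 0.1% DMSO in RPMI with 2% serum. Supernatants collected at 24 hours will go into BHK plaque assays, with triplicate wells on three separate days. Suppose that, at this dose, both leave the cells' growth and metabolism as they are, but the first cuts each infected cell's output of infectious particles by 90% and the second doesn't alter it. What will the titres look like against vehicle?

At a multiplicity of 10, nearly every susceptible cell is infected at the outset, and the analogues arrive after entry. The 24-hour titre should therefore track output per cell, with little contribution from further spread.

With compounds related to aplysiatoxin, one would ordinarily worry that dying host cells could lower the yield and imitate antiviral activity. However, explaining a tenfold drop that way would require losing most of the productive cells or their biosynthetic capacity, and you have stipulated that growth and metabolism are unchanged at this dose. The virus will cause some cell damage itself, but that also happens in the vehicle wells.

Leftover inoculum could put a floor under the titres and shrink the difference. You add 150,000 PFU per well, or somewhat more if the cells have multiplied, and two washes should leave very roughly hundreds to a few thousand. Even a modest yield of 100 PFU per cell would give 1.5 million in vehicle wells and 150,000 after inhibition, comfortably above that floor. Compound carried into the BHK assay is similarly minor, since the roughly thousandfold or greater dilutions needed to count plaques bring it to 1 nM or less, with further dilution under the overlay.

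I expect the first analogue to give about 10% of the vehicle titre, a reduction of one log10, and the second to be indistinguishable from vehicle. If DMSO wells gave 10^7 PFU/ml, for example, you would see about 10^6 with the first and 10^7 with the second. Absolute titres may shift between days, but a tenfold difference against each day's vehicle is well beyond ordinary plaque assay scatter, and it would reflect a real reduction in infectious virus production.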